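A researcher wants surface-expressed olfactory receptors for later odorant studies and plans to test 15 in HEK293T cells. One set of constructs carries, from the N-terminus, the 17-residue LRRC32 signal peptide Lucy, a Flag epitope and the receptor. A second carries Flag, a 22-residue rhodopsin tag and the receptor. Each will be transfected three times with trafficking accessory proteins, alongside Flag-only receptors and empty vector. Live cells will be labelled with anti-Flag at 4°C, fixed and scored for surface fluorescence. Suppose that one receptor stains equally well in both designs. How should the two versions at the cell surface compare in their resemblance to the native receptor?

A cleavable signal peptide directs a newly forming protein to the endoplasmic reticulum, where signal peptidase removes it during translocation. Lucy therefore does its job early and is discarded, leaving the downstream Flag epitope at the receptor's extracellular N-terminus. The rhodopsin tag has no such cleavage site. It remains part of the mature protein and brings its own N-glycosylation sites.

Could Lucy escape cleavage when moved from LRRC32 to a different protein? The main features that signal peptidase recognises lie within the peptide itself, particularly the small residues at positions −1 and −3 relative to the cut. These move with it, which is why signal peptides are routinely transferable. An unfavourable junction, such as a proline immediately after the cut, can interfere, but Flag begins with aspartate and provides a flexible, hydrophilic sequence that works well after signal peptides. Surface staining does not itself demonstrate cleavage, but nothing in this design gives reason to expect substantial retention.

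The Lucy version should therefore resemble the native receptor more closely. At the surface, it should consist of the receptor with just the eight-residue Flag epitope added. The other version should carry Flag plus 22 rhodopsin residues, about 30 extra residues in all, apart from any linkers, and possibly additional glycans. That is a sizeable addition, since an olfactory receptor's own extracellular N-terminus is only roughly 25 residues long.

Equal staining indicates that the two designs deliver broadly similar amounts of accessible Flag to the surface, so the longer permanent tag offers no evident trafficking advantage for this receptor. Lucy–Flag is the better choice for the odorant studies, which will establish how it responds, because it achieves comparable surface expression with less alteration of the mature protein.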